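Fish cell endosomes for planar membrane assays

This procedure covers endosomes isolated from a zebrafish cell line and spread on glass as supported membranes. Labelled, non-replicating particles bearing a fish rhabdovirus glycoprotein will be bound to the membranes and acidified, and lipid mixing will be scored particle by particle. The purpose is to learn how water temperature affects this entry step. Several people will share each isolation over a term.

1. Put the endosomes at 4 °C and label them with the date and "Do not freeze". Tell whoever does the isolation. HEK293T endosomes frozen at −80 °C give malformed membranes that bind Lassa pseudovirions normally but do not support lipid mixing. Zebrafish material is an open question, so freezing cannot be presumed safe.

2. Use each isolation promptly and book replacements through the term. Refrigerated HEK293T stocks serve for two weeks and lose about a quarter of their fusion activity. Let your controls establish the working life of ours.

3. Inspect the membranes at every session, then measure the fraction of docked particles that fuse at our reference temperature. Binding alone can pass a useless membrane.

4. Compare each test temperature with a reference from the same day and isolation. Otherwise an ageing stock could look like a temperature effect. Never substitute a 25% adjustment for this control.

5. If frozen stocks become necessary, divide one isolation, freezing a small part overnight and refrigerating the remainder. Include any proposed cryoprotectant in this test, since its benefit is unproven.

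6. Make three membranes from each part on one day. Compare appearance and fusion with a single particle batch, and include a neutral-pH control to show the background.

7. Reject the freezing method if only the frozen part fuses poorly. This shows that the method does harm, without revealing how. If neither part fuses, troubleshoot the assay and repeat.

8. If both parts give smooth membranes and equal fusion well above background, compare frozen aliquots with fresh endosomes again at the intended storage time. One night does not stand for a term.

9. Keep the test particles in aliquots at −80 °C as usual, since they do not have to form the planar membrane. Until a freezing method passes both comparisons, issue only refrigerated endosomes.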